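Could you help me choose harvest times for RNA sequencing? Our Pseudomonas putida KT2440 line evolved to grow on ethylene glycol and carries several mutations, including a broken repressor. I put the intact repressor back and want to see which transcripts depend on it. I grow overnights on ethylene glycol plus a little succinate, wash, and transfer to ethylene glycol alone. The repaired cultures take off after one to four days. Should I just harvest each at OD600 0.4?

Change the overnights first, or you may profile new mutants. Ethylene glycol in that medium rewards cells that break the repressor again, and washing retains them. Your scattered lags fit this, so sequence the whole gene from cultures that grew.

Start eight separate colonies without ethylene glycol, trying succinate alone, and treat the evolved parent identically. That medium is unvalidated here, so check that it preserves parental growth and reduces escape over five days. If the repaired cells remain viable but never grow, harvest both strains at one fixed time shortly after transfer.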